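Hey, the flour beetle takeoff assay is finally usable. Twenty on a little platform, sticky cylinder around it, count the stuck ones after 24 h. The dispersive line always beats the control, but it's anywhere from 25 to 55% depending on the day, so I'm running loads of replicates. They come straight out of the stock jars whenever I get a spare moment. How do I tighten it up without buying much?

Standardise the beetles first, because stock jars give you a changing mix of ages, crowding and hunger, all of which affect flight. I'd make these changes in order.

1. Rear matched cohorts. Let about 50 adults lay in 100 g of fresh medium for three days, then remove them. Collect the offspring as pupae and test at a fixed age, say 7 to 10 days after emergence. Starting jars weekly keeps you supplied.
2. Run both lines side by side every time, swapping positions between runs. Three or four platforms per line on each of five or six days is a good start.
3. Fix the routine. Give them 24 hours without food and start at the same hour.
4. Steady the surroundings. Aim for 28 to 30 °C, away from windows and draughts, with a lamp on a plug timer. A cheap temperature and humidity logger will help explain odd days.

Some of that spread is unavoidable. With twenty beetles and a true rate of 40%, chance alone gives a standard deviation of 11 percentage points, so 25 to 55% is unremarkable for single platforms. Pooling 80 beetles roughly halves that.

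Analyse flown versus not flown with a binomial mixed model, with line fixed and day and platform random. Since the dispersive line always wins, you may already have enough replicates.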